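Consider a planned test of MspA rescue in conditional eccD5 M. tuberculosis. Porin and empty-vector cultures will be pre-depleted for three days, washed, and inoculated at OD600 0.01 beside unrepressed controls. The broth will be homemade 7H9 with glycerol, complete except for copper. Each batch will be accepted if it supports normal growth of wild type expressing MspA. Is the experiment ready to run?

Notice that the medium is approved using a sturdier cell than the one under test. Where harm requires both greater exposure and weaker defences, a tester with its defences intact will pass conditions that the experimental cell cannot bear.

Both strains here have the porin, but only wild type has native ESX-5 activity, which probably allows it to detoxify the metals admitted. The batch will pass, the conditional strain will be held back, and rescue will be underestimated.

The broth must therefore change. Its remaining zinc, about 3.5 µM, is sufficient to inhibit the conditional porin strain, which can be metal-sensitive even when unrepressed. Prepare the base with no added copper, zinc or iron, supply 0.5% glycerol and 0.01% tyloxapol, and omit albumin and Tween. Even wild type will grow more slowly. Iron does not share the inhibitory effect, so 40 mg/L ferric ammonium citrate may be returned if necessary. Approve a batch when the unrepressed conditional strain grows as well with MspA as with empty vector. Then accept rescue if the repressed porin strain matches those controls, with EccD5 still depleted, while the repressed empty-vector strain stays inhibited.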